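A biologist studying RNA splicing would naturally trust a published neutral insert to leave a reporter gene alone. Yet such an insert can carry an overlooked motif that suppresses a splice site, so real suppressors look idle beside it. Whenever a reference acts like the treatment, its activity is deducted from the result.

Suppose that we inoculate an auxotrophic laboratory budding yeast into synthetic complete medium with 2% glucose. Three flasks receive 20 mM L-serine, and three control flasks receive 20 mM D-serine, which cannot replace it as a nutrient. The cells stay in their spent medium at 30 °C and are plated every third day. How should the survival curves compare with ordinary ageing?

Ordinary ageing is represented here by cultures that have themselves been dosed. Their additive has been cleared of one activity, but any other that prolongs life will raise the baseline. D-serine corresponds to the trusted insert, and L-serine to the suppressor whose strength is underrated.

The analogy cannot tell us whether D-serine really acts. It does, for unknown reasons, although the evidence covers only one strain and medium. It has no apparent effect at 5 mM, but extends lifespan at 10–30 mM, less than L-serine does. Expect the L-serine flasks to last longest, with the controls also outliving ordinary cultures.

Add untreated flasks, therefore, and run both isomers at 5, 10, 20 and 30 mM. At each dose, calculate three differences in mean lifespan, with confidence intervals. L minus untreated is the total benefit, D minus untreated is the control's own effect, and L minus D is the advantage specific to the L-isomer.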